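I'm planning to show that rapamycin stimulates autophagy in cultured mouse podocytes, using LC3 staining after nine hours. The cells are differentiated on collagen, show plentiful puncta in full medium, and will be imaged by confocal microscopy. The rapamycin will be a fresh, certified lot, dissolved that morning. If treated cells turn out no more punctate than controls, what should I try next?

Most people would blame stale drug, but a certified lot dissolved that day makes this unlikely. I would question using what remains in a cell to say how much has passed through it. Leftovers grow when disposal slows and shrink when it quickens, even with an unchanged supply. In uridine uptake assays, for instance, blocking background transporters can raise the control signal, possibly because the blocker also keeps uridine from escaping.

For your puncta, the way out is digestion in lysosomes, and rapamycin may widen it. Their abundance at rest hints at heavy traffic already, although it could also mean sluggish digestion. You could mistake a strong response for none.

When basal flux is high, mTOR inhibition can reduce both puncta and LC3-II by accelerating their removal. The evidence comes from renal carcinoma cells at a high dose, so treat it as a possibility in podocytes. Next, compare vehicle, rapamycin, chloroquine and the combination, trying 40 µM chloroquine with a viability check. Score at least 200 cells per condition, and blot for LC3-II and phospho-S6, judging the latter without chloroquine. Establish the direction over three runs before deciding what counts as success. Chloroquine alone should build up LC3-II, and it should prevent any fall that comes from faster clearance.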